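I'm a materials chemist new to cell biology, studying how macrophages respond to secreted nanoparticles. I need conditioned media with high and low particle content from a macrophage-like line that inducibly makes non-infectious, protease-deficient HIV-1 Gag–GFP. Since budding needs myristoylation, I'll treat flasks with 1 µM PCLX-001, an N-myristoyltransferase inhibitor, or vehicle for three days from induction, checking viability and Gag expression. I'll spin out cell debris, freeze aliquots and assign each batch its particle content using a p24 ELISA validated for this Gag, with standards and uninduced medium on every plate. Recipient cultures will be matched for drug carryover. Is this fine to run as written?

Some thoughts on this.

The starting logic is sound, because Gag needs its myristate to bind the plasma membrane efficiently, and inhibiting the transferase should reduce budding. Treating from induction means little Gag is made before the drug acts. Your expression check covers reduced synthesis, matching carryover covers direct drug effects on recipients, and the validated ELISA should cope with uncleaved Gag.

What I hesitate over is converting p24 into particles. The ELISA measures Gag antigen whether it came from a particle or was free in solution, and a debris spin leaves both in the supernatant. In vehicle cultures, most released Gag is probably in particles. With the inhibitor, unmyristoylated Gag stays largely in the cytosol, from which it can escape without budding.

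Is that escape likely to matter here? Myristoylation supports many host proteins, and blood-derived lines can be quite sensitive to this drug, so three days at 1 µM could well cause stress and leakage. Your viability check would catch extensive death, but a small fraction of ruptured cells loaded with Gag could supply as much antigen as the remaining budding does. Uninduced medium contains essentially no Gag, so it cannot reveal this, and standards cannot tell you what physical form the antigen takes.

I would therefore not run it quite as written. I think there is a substantial risk that treated medium will contain considerable free Gag, making its particle content look higher than it is, although I cannot predict the size of the error.

Keep the production scheme, but separate a thawed aliquot of each batch by size exclusion and measure p24 in both the particle and soluble fractions, assigning particle content from the former alone. If the soluble fraction is appreciable, give recipients the isolated particles in a common medium, so that leaked cell contents do not masquerade as an effect of particle dose.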